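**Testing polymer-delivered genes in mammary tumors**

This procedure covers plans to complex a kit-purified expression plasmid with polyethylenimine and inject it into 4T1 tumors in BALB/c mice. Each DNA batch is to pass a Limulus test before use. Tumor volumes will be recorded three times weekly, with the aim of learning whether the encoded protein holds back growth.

1. Give polymer-complexed empty vector its own group, matching purification, dose and polymer ratio. Buffer alone cannot control for activity of the complexes.
2. Do not take a Limulus pass as proof of inertness. Naked empty pcDNA3.1 from the EndoFree kit slows established B16F10 melanoma when given peritumorally, even below 0.1 EU/ml. Whether this extends to 4T1 remains open.
3. Start by extracting all plasmids with Triton X-114, because naked vector treated this way is minimally active in the melanoma model. Use endotoxin-free reagents. To DNA at 0.8 mg/ml in TE, add sodium acetate (pH 5.2) to 0.3 M and 0.03 volumes of TE-equilibrated detergent. Vortex, ice for 15 minutes, warm at 37°C for ten, and centrifuge at room temperature (400 × g, two minutes). Retain the upper layer. After three rounds, precipitate, wash and redissolve the DNA.
4. Check the empty complexes against a buffer group, since even extracted vector may retain slight activity with polyethylenimine.
5. Report the protein's effect relative to the empty complexes.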